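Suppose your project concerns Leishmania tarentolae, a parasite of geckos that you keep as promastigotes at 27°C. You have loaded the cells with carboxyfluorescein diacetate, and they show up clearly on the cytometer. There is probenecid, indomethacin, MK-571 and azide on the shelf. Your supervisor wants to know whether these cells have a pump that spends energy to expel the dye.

Which incubator do you walk to? Most of you would choose the one the cells came from. But a good temperature for growth can be a poor one for seeing transport. In a relative, Trypanosoma cruzi, an inhibitor can look nearly useless at 27°C and yet move several times as many epimastigotes into the bright gate at 37°C. Probably the warm controls empty faster, so blocked cells stand out.

So use both incubators, 37°C for detection and 27°C to describe the cells as they normally live. Give them thirty minutes with 5 µM dye, wash, and allow thirty minutes of efflux, with inhibitor present throughout. Titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, because timid doses also hide inhibition. For energy depletion, pretreat for an hour with 40 mM azide in glucose-free PBS. Count cells above the 95th percentile of a control matched for medium and temperature, then subtract that control's positive percentage.

These conditions rest on one T. cruzi strain, so treat your first run as a pilot. Your gecko parasite may tolerate heat poorly, so check viability under every treatment at 37°C.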